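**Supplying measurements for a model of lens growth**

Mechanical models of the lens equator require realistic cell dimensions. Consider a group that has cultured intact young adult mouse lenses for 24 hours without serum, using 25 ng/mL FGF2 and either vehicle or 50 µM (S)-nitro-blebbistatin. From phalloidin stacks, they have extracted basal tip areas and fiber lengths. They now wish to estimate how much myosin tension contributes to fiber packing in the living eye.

Such an estimate assumes that the control lenses have normal geometry. At 5–25 ng/mL, however, FGF2 suppresses basal protrusions beyond what maintenance requires and draws the tips closer together. A model could wrongly attribute this compression to myosin. Although 25 ng/mL seems modest beside the 100 ng/mL used to differentiate explants, an intact lens needs only about 1 ng/mL. Omitting the factor also fails, because packing deforms and stress fibers appear.

The cultures should therefore be repeated with 1 ng/mL in every group. Nitro-blebbistatin should be reduced to 40 µM, as the abnormal fibers produced at 50 µM may reflect toxicity.

Before fitting, register vehicle images to those of freshly fixed lenses at the fulcrum. The youngest bases should be smooth hexagons, while slightly older ones should extend lamellipodia posteriorly. If either zone differs, select the best match from 0, 0.5, 1 and 5 ng/mL.

Support for these concentrations is mainly qualitative, and even 1 ng/mL may diminish normal lamellipodia. Fresh lenses should thus supply the model's resting dimensions, and the corrected cultures should supply the response to inhibition.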